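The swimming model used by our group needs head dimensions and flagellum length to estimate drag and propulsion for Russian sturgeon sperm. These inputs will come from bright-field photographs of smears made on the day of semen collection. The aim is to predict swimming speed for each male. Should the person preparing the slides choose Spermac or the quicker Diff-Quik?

Model inputs come from stained outlines, so staining errors carry into predicted speeds. Standard Diff-Quik swells these heads, while five-second dips leave flagella barely visible. Choose Spermac, which shows both clearly.

1. Fix for 5 minutes in kit fixative and air-dry for 15 minutes at 37 °C, because the method is established as a whole.
2. Stain for 1 minute each in A, B and C, washing off excess with tap water each time, then air-dry.
3. Compare with unstained, unactivated cells in phase contrast to detect slight shrinkage, then run the model on the Spermac dimensions.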